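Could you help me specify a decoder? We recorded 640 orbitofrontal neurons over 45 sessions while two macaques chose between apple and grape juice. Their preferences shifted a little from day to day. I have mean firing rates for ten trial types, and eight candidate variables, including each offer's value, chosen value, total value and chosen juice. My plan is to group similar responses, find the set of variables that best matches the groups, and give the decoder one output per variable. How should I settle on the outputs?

Fix the number of outputs separately from the matching. Your value variables are correlated, and shifting preferences broaden clusters, so real groups can merge. The best match might retain only about half the encoded variables, leaving your decoder incomplete. That estimate rests on little evidence, so don't simply double the count.

1. Regress each task-related response on each candidate. Add variables while each explains at least another 5% of responses. This sets your output count.
2. Pool sessions with identical trial types and similar relative values. Centre responses and candidates, scale to unit length, and mirror responses to allow either sign.
3. Run spherical k-means across cluster counts to get partitions U, checking clustering against category-free simulations.
4. For each candidate subset, assign responses to the nearest signed variable by cosine similarity, giving V.
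5. Score adjusted mutual information, (MI − E[MI]) / (max(H(U), H(V)) − E[MI]), where MI is mutual information, E[MI] its chance expectation and H entropy. Average across pools, weighting by size.

Use the best subset at your chosen count, even if a smaller one scores higher.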